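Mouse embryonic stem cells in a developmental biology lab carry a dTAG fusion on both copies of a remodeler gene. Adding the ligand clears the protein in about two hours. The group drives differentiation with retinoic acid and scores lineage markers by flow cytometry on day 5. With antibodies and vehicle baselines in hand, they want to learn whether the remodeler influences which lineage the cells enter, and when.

Most people would pipette ligand and retinoic acid together, since two hours seems negligible beside five days. But the relevant denominator is the length of the decision.

Suppose that decision occupies the first W hours. If protein loss and its chromatin consequences take L hours, and dosing leads induction by P hours, the uncovered fraction is (L − P)/W, bounded between zero and one. With simultaneous addition, P is zero, and a brief decision can escape entirely. Full coverage requires P ≥ L, and a blot gives only a lower bound on L.

So begin ligand 24 hours before retinoic acid. Verify depletion and retained OCT4 and NANOG at induction, then treat through day 5 against matched vehicle. Find the opening of the window by delaying starts to days 0, 1, 2 and 3. Find its close by washing separate pretreated cultures on those days, checking protein recovery. Keep the shortest exposure that reproduces uninterrupted treatment.

That lead is borrowed from one human neural protocol, so try other leads here too.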